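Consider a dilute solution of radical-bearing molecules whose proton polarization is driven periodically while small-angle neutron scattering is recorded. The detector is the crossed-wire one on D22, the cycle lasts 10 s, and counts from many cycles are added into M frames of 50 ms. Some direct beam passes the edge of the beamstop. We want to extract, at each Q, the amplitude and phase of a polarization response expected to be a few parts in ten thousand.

A hasty result would credit the sample with an oscillation that partly belongs to the detector. The detector system modulates leaked beam by nearly one part in a thousand. A time-dependent background can also rival the signal at low Q, probably through spread along the wires, although uneven polarization could contribute.

Model the intensity in frame k as

I(Q,k) = A(Q) + p(Q,k) + d(Q,k),

where A is constant, p is the polarization response, and d is the unwanted background. Define p and d to average to zero over a cycle. Since d repeats with the framing, adding cycles reduces noise but preserves d. Subtracting the cycle mean removes only A:

Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ = p + d.

Now suppose we divide by a beam spot whose relative intensity is 1 + e(k). To first order,

Z ≈ p + d − A e(k).

The spot's modulation has entered every Q, and Ae can exceed p. We therefore minimize leakage and never use a spot without comparing its variation with the expected transmission change. For 3 mm of 94% deuterated material, ΔT/T ≈ 0.1ΔP, with ΔP the bulk polarization change from NMR. Spots can vary tens of times more.

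To estimate d, measure a blank with the same microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics so that its noise does not dominate. On a common scale,

Z(blank) ≈ d.

This is the assumed step: the detector must be stable and the blank must share the sample's background. Check that matched solvent reproduces the spot modulation. A dilute sample also works, but contains some p, which is then lost.

For each run, calculate

C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M).

Mapping atan2(S,C) across bright pixels locates the artefact, whose phase steps between rows, and comparing strips that cross and avoid the spots shows its reach. Because the sums are linear, d cancels under our assumption in

ΔC = C(sample) − C(blank) and ΔS = S(sample) − S(blank).

This correction is workable, though it has not been shown superior to fitting signal and background together. By default, report √(ΔC² + ΔS²) as the amplitude at the cycle frequency and atan2(ΔS,ΔC) as its phase.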